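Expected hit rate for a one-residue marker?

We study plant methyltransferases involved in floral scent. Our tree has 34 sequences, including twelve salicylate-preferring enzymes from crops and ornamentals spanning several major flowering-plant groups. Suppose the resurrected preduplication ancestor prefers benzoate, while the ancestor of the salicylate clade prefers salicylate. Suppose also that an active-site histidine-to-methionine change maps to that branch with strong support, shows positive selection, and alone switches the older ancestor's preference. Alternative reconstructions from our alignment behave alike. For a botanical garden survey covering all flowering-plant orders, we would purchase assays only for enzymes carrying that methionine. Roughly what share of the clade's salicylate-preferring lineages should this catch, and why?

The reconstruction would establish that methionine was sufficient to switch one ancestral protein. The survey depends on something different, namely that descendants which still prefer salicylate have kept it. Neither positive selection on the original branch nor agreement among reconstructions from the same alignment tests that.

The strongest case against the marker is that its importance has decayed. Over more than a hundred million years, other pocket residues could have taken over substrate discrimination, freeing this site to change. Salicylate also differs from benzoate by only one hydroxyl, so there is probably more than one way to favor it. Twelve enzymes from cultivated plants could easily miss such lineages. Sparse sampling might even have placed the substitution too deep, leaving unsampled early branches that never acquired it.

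How far could that dating error go? It need not stop at one early branch. If several groups acquired methionine independently and your twelve enzymes happen to come from them, reconstruction would join those gains into one ancestral event. Spanning major groups does not prevent this when the early branches within each are missing. Nor does the successful mutation, because a residue that readily favors salicylate is a good candidate for repeated selection.

In that history, some other change produced the original preference, and methionine marks only scattered later groups. I then have no inheritance argument for a high catch rate. The existing sequences cannot distinguish the two histories or put odds on them. Denser sampling could, since convergence would appear as separate methionine-bearing clusters nested among relatives without it.

Do not count on catching nearly all. No share is defensible yet, and the filter risks missing whole salicylate-preferring lineages. Add public homologs from as many orders and early-branching families as possible, then remap the site and count its origins before letting it decide which assays you buy.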